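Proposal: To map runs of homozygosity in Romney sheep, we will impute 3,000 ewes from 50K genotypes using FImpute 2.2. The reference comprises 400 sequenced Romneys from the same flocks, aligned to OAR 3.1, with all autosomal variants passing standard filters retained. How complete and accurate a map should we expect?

Review: Breed mismatch is the customary objection, but this reference comes from the ewes' own flocks. My concern is the assumption that all intervals are equally recoverable. Filling gaps between landmarks becomes guesswork where landmarks are scarce and much varies between them, and an overall average conceals those places.

Here the landmarks are array markers, and some stretches combine few of them with excess sequence variants, probably through duplication, misassembly or extreme polymorphism. Expect a mostly accurate map, with patches where imputation errors could break or invent homozygous runs. Chromosome 10 may be missing altogether, because its 70–74 Mb block can abort FImpute, although the evidence for that is limited.

Please count variants and markers per megabase beforehand, and flag unusual windows against each chromosome's median. Delete the chromosome 10 block from reference, targets and map, renumber the indices, and label it untested. Other flagged regions, including 25–28 Mb on chromosome 20, can stay if they run, but mark their homozygosity estimates as doubtful.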